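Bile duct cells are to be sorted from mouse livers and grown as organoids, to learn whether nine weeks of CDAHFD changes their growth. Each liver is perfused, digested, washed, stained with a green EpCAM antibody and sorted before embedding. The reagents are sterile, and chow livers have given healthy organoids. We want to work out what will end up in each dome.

Supply antibiotics from digestion onward, using 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in everything after EGTA. The reason comes from a simple balance:

Bacteria plated = (bacteria from handling + bacteria from tissue) × fraction carried through alive.

Clean chow cultures show that the handling term is small. CDAHFD can raise the tissue term, probably through leakage from the gut, and filtration leaves that term untouched. You must therefore shrink the surviving fraction throughout isolation. It may never reach zero, and survivors multiply, so the medium needs antibiotics too.

These stellate isolation doses are unvalidated for organoids. Expose both groups equally, and start with one liver each plus a buffer blank, viewed daily. If bacteria appear only in diet domes, test the liver by 16S qPCR.

Similarly, green signal equals antibody signal plus autofluorescence. These scarred livers yield fragile, probably stellate cells that remain rich in green-fluorescing droplets and could pass as EpCAM-positive. Move EpCAM to a far-red dye and check an unstained diet sample.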